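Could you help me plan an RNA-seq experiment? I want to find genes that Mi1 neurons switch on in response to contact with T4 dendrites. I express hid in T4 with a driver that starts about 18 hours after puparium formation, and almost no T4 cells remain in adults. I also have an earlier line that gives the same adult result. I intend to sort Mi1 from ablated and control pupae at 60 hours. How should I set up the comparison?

First establish that T4 is gone before you sort. Hid-driven removal can take days, so half the membrane might still offer contact at 60 hours, hiding your genes. That estimate rests on few brains, so measure it. Coexpress membrane GFP with each driver and image at 36, 48 and 60 hours. In matched regions, calculate R = mean GFP / mean neuropil counterstain, then loss = 1 − mean R(ablated) / mean R(same-stage controls). Lines that match in adults can differ greatly here. Sequence from whichever leaves least during those hours while preserving the layers, alongside same-stage controls.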